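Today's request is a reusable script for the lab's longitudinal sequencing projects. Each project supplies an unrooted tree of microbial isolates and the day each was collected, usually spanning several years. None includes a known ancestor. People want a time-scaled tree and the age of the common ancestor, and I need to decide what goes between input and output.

My first instinct is ape's rtt followed by node.dating, or simply TreeTime. But both let a root-to-tip regression pick the root, as though isolates shared no branches. If it picks badly, the dating has to stretch or squeeze branches against their substitution counts. Across clocklike projects, I could see something like a quarter or a third flagged by diagnostics, where correct roots would leave only a few percent. Supplying the right rate wouldn't rescue them.

So the script must search for the root while it dates. BactDating, treedater and LSD all can, and their failures stay near that low baseline. My default will be `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`, after converting branch lengths to substitution counts. The regression plot stays as a first look at temporal signal, with no authority over the root however good its R².

My expectations come only from idealised simulations, so each run will also get DiagnoDating's predictive check and a residual check on posterior trees. If someone's older regression-rooted result fails, I'll refit jointly and compare roots before blaming the clock.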